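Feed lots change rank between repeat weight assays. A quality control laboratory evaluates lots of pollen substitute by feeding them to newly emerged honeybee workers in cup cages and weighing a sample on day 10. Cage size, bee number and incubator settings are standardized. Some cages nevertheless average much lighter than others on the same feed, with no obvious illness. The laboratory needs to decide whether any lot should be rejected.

Such scatter can arise because caged workers mature at different speeds. By day 8, even without light, some are forager-like, with lighter bodies and guts than their nurse-like cagemates. One cage may have none and another a majority, making a good feed look poor. Weight alone cannot separate these explanations, so classify individuals by their cuticular hydrocarbons.

1. Sample generously and randomly from several cages per lot. From the source hives, add nurses with pollen-filled guts and returning pollen foragers as references.
2. Take body and gut weights. Without knowing the lot, grade hypopharyngeal glands from 1 for degenerated to 5 for fully developed.
3. Hold each gutted abdomen at −80°C, neither washed nor homogenized.
4. Soak it in hexane for ten minutes, reduce the extract to about 100 µL, and analyze by GC–MS, distributing lots evenly among runs.
5. Exclude failed extracts, non-hydrocarbons, compounds that never reach 0.1%, and compounds present in fewer than half the samples of every lot. Express each remaining peak as a fraction of total hydrocarbon area.
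6. Group profiles by Ward's criterion on Euclidean distances, letting the references identify the groups. Verify separation by Bray–Curtis ordination and check for lower average weights and gland grades in forager-like bees. Retain an intermediate group if one appears.
7. Count states per cage and lot. Test whether lot predicts state in all sampled bees with a binomial mixed model, nesting cage within colony as random effects.
8. Fit weight ~ lot + state + batch with those same random effects.

Diet may itself change maturation. If lot predicts state, adjustment subtracts part of the feed's real effect, so report the unadjusted comparison too before rejecting or passing anything. The benefit of adjustment has not been directly tested. Check whether it makes rankings more repeatable in your own assays.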